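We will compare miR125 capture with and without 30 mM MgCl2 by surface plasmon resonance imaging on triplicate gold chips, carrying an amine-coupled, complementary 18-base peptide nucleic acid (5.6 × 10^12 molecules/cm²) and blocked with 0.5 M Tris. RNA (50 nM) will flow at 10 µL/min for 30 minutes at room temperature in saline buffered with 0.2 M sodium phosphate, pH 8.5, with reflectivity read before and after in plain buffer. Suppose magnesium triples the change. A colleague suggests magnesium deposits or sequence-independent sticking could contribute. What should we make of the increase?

Your readout measures any material left near the gold, so consider how little RNA is involved. Filling every probe would add roughly 65 ng/cm², and partial capture gives less. A mineral film averaging under a nanometre thick could match that.

Simple Mg2+ adsorption is unlikely to triple the signal, since the ions are light and should mostly exchange away in plain buffer. Sequence-independent bridging is possible, although neutral PNA and abundant sodium make it less likely.

Precipitation is much more serious. At pH 8.5, nearly all your 0.2 M phosphate is HPO4²⁻, and adding 30 mM magnesium takes it well beyond magnesium phosphate solubility. Solid can form during mixing or the 30-minute flow, settle or grow on the chip, and carry RNA with it regardless of sequence. A rinse in the same alkaline phosphate cannot be trusted to remove it. Magnesium could improve real capture by screening repulsion between bound RNAs, but roughly 0.4 M sodium already provides considerable screening, and much of the magnesium will be complexed or precipitated.

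You therefore shouldn't read the increase as threefold greater hybridization. Deposits could plausibly explain much or all of it, and only controls can establish their share. Check the mixture for turbidity, then flow it without RNA and compare the before and after readings. Repeat the comparison in Tris or HEPES saline at matched ionic strength, including a noncomplementary RNA and scrambled PNA spots. An increase that persists there, only for the matched pair, would support enhanced capture.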